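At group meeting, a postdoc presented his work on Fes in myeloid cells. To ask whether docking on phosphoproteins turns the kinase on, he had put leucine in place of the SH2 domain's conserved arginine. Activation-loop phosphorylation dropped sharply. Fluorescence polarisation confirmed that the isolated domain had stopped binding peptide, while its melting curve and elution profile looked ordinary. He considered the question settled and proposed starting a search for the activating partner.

The search is premature, because his mutant may have two defects. The Fes SH2 domain supports activity by pressing against the kinase domain, and a change in the pocket can spread to that surface even when no ligand is around. Neither of his folding controls would reveal so local a disturbance. The evidence comes from just one different substitution, so leucine needs its own test.

His priority is to inspect that surface residue by residue. After listing the interface residues from the active Fes structure, he should purify ¹⁵N-labelled normal and leucine domains and take a ¹H-¹⁵N HSQC spectrum of each, leaving out ligand. Both samples need the same concentration, temperature, salt and pH. Any missing backbone assignments can be obtained with ¹³C/¹⁵N-labelled protein.

Good peak dispersion would merely confirm folding again. He needs to compute Δδ = √[ΔδH² + (0.14 × ΔδN)²], estimate the background from the largely unmoved peaks, and highlight on the structure every residue that vanishes or lies about two standard deviations above that level.

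If the highlights stay within the pocket, his partner search has a reasonable basis. If they include interface residues, the defensible statement is that Fes needs an intact pocket that appears linked to the interface. He would have proved neither a need for binding nor a weakened contact, since losing a charge can itself shift nearby signals. He should then put other pocket substitutions through the same comparison or try stimulating purified wild-type Fes with ligand.

He also needs a separate interface mutant, made with a bulky side chain at a close contact or a reversed charge. Clustered charges may have to be changed together. The SH2 face comes first because kinase mutations may cripple catalysis on their own. Once he has shown that peptide affinity is preserved, he can measure activity. Where a salt bridge is involved, restoring activity by reversing the opposite charge too would strongly support the contact and argue against simple misfolding.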